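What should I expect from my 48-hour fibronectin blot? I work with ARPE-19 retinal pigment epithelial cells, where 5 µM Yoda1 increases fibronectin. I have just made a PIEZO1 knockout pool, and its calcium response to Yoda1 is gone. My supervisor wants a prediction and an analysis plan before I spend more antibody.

Most people would predict no induction and run one confirmatory blot. That prediction may prove right, since knockout often abolishes Yoda1 effects as late as day four. However, calcium imaging captures only minutes, and longer exposure can leave protein changes only partly reversed. Experience varies among labs, so plan to measure either outcome.

Run knockout and scrambled-guide cells in parallel, each with time-matched vehicle, in three or more independent experiments. Include several doses and an early transcript, whose dependence may differ from fibronectin's. Check genotype, baselines, responses to unrelated stimuli, and calcium loss at your highest dose every passage.

Then work out the fraction retained for each endpoint: R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Near zero, the response needs PIEZO1; near one, it doesn't. Add an interval, distrust R when controls barely move, and test the genotype-by-treatment interaction paired by experiment. Back it up with siRNA.

Claim only the lost portion for PIEZO1. Don't call the rest off-target until it survives in validated null clones, since pools can hide working channels.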